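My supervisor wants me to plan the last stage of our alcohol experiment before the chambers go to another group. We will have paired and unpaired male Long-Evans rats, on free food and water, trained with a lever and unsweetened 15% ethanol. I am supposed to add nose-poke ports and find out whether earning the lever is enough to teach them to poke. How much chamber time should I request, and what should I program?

The standard choice would be one day, when extinction has had the least chance to act, but with this cue that day can miss the effect altogether. These rats prefer the active port only in certain later sessions, and only if they are sign-trackers. I could hand over the chambers believing that the lever does nothing, and be wrong.

Could I save time with a short habituation to the ports? It is allowed, but it doesn't make the first test dependable. Nor can I bank on day two, since the preference may be detectable in the middle sessions or only in the fourth. I need about four daily tests.

Before those, I'll go through the training data and list the rats that engage the lever. Those are my sign-trackers. I'll also settle the analysis, which will compare paired with unpaired animals on active minus inactive pokes, adjusted for the number of comparisons. Even four sessions may not give a significant pooled result, so I mustn't improvise afterward.

For the hardware, the fluid port comes out, the lever takes its position, and one nose-poke port goes on either side. The ethanol stays off.

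For the program, the first three active pokes each trigger the lever for 2.5 seconds. Later ones pay off on variable ratio 2, and inactive pokes are merely logged. A session finishes half an hour after the first active poke, with a one-hour cutoff if none comes.

I should see paired rats activating the earned lever more than controls from the outset, but that demonstrates only attraction. Results also depend on the lab, and food cues often succeed in a single sitting, so I'll examine our own time course. That means plotting daily difference scores and confidence intervals for each group, with sign-trackers broken out.

I'll request four test days, plus time to refit the boxes.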